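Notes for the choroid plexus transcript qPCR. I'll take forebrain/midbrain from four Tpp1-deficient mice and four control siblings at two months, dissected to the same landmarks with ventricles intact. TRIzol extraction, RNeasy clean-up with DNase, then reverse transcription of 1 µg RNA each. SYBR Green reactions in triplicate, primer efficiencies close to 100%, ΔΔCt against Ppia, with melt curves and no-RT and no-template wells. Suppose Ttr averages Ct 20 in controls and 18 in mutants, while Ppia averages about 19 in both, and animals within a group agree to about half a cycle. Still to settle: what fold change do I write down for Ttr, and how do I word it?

The arithmetic starts with ΔCt, which is 20 − 19 = +1 in controls and 18 − 19 = −1 in mutants. ΔΔCt is therefore −2, giving a fourfold increase. An efficiency of 95% would give about 3.8-fold, so small departures from perfect doubling hardly matter. Cts of 18 to 20 are also comfortably within the usual quantitative range.

A single reference gene could mislead if disease changed its expression. To manufacture this result, however, Ppia would have to fall fourfold, making its Ct two cycles later. It remains at 19 from equal RNA inputs, and the whole shift appears in raw Ttr. Concealing such a fall would require an almost exactly compensating, genotype-specific difference in input or reverse transcription, which is implausible.

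Sampling deserves more thought, because brain Ttr comes overwhelmingly from the choroid plexus, a tiny fraction of the tissue. Its signal scales with how much plexus enters the tube, and Ppia cannot correct for that. A dissection artefact would nevertheless require controls consistently to lose roughly three quarters of their plexus relative to mutants. Matched landmarks and intact ventricles make that unlikely. So does the agreement within groups, since erratic capture would scatter the values widely, whereas the observed half cycle is only about 1.4-fold. Taking that as the standard deviation gives a rough 95% interval of two- to sevenfold.

The value to record is about fourfold. Assuming clean melt curves and negative controls, suitable wording is: “Ttr mRNA, normalised to Ppia, was approximately fourfold higher in forebrain/midbrain, including choroid plexus, from two-month-old Tpp1-deficient mice than from control siblings (ΔΔCt = −2; four mice per group).” This describes abundance in the tissue, and leaves open whether there is more transcript per plexus cell or proportionally more plexus.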